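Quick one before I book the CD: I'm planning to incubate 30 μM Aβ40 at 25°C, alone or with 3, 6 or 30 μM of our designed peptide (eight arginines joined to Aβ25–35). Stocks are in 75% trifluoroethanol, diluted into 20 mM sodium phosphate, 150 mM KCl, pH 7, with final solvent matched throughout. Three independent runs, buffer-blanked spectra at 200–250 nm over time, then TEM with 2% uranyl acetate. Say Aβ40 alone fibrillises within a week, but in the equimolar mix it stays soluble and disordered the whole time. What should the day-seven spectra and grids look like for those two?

I picture an Aβ40 molecule leaving 75% trifluoroethanol, where it is largely helical. On dilution it loses that helix almost at once and becomes a flexible chain in salty buffer. A few percent of residual solvent could shift its lag time, but holding it helical would take considerably more, and both samples get the same amount. Alone, it collides with its neighbours until nuclei form, then joins growing fibrils over the following days. In the mixture it keeps meeting the arginine-rich peptide and remains disordered.

Could that partner assemble by itself? Aβ25–35 aggregates readily, and the designed peptide supplies about a third of the residues in the equimolar mix, so substantial conversion would show in the spectrum. However, stacking it means crowding together tails that each carry eight positive charges. Salt and phosphate only partly relieve that repulsion, and a mixture that stays soluble and disordered cannot contain much β-sheet from either component. Its contribution should simply be extra coil signal.

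Then I follow the molecules onto the grid, where they adsorb, meet acidic stain and dry within minutes. Existing fibrils survive this, while soluble chains have little time to build any. Leftover phosphate can precipitate uranyl ions, but a brief water rinse limits that, and the dense grains look quite unlike fibrils.

On day seven, I expect Aβ40 alone, gently resuspended, to show a β-sheet minimum near 216–218 nm, with ellipticity rising towards positive values at 200 nm. Its grids should carry abundant long, unbranched fibrils, roughly 10 nm wide. The equimolar mix should resemble its starting spectrum, strongly negative towards 200 nm with no developing 218 nm minimum, and its grids should be essentially free of fibrils, with at most occasional amorphous specks. I would book the CD and use a 1 mm cell to keep chloride absorbance manageable.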